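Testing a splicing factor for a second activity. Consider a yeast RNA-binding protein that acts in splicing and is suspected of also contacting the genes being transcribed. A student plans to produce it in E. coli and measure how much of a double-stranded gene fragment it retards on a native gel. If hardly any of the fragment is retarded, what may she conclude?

Most people would check purity by Coomassie, which misses bacterial RNA. In coilin, where the effect is known, such RNA survives SDS purification and masks DNA binding. She should therefore compare mock-incubated protein with protein predigested for 30 minutes at 37°C, initially using 0.5 units RNase A and 20 units RNase T1 per 500 ng. Enzyme-plus-probe and treated-protein-only lanes expose spurious shifts. If digestion fails, she can try anion exchange or on-column urea washing and refolding. She should judge binding once the protein is soluble and stained agarose reveals no RNA.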